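An unchanged cell count invites the conclusion that nothing was killed. But during toxin depletion of dendritic cells in inflamed mouse lungs, one subset falls while another expands inside the same counting gate. The loss becomes visible only when each is counted alone.

An unchanged gas measurement misleads as well. A drug that slowly releases carbon monoxide can be effective with no detectable rise in the target organ, probably because a large, variable natural supply masks the addition. Both readouts bury a specific change by summing it with something else.

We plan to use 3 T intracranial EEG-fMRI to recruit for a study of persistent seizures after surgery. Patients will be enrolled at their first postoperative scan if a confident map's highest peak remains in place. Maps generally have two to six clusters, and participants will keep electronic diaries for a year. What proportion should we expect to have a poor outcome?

Our entry criterion acts as a broad gate. It admits patients with every cluster intact, most of whom may do badly, together with patients who have lost a secondary cluster, many of whom may do well. The second group dilutes the first, although it is not established as a favourable group that pulls the other way.

The yield therefore depends on the mix. With similar numbers of each, poor outcomes could be nearer 60% than 100%, leaving the study short of cases. This rests on little evidence, and other groups' findings conflict. Before fixing the sample size:

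1. Overlay all significant clusters (z > 3.1, cluster P < 0.01) on the cavity.
2. Count a map as predicting poor outcome only when none was resected.
3. List partial matches separately, with no prediction attached.
4. Check failure rates for each category in our past patients, and set recruitment targets from those.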